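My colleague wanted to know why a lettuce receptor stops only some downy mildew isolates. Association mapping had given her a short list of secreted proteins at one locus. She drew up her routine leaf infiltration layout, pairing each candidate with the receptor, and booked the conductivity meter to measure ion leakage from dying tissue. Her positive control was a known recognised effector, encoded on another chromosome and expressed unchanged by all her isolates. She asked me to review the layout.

Her positive control is the clue. Colonising isolates express that trigger too, so the locus may encode a suppressor. Mapping cannot see an invariant trigger, and her pairs would give a suppressor no response to suppress.

I recommended adding receptor plus trigger plus each candidate to the very first run, using alleles from both blocked and colonising isolates. She should keep the pairs, which test ordinary recognition, and add receptor-free patches to check toxicity. Trigger dose must stay constant, with a neutral construct replacing anything omitted.

Within each batch of lettuce leaves, she should measure leakage for receptor alone (B), receptor plus trigger (D) and each triple combination (S). Provided D clearly exceeds B, fractional rescue is (S − D)/(B − D). The formula still works when death raises the signal, because both differences change sign.

The candidate to pursue reduces leakage, even partly, only as its colonising allele, while neither allele shifts the baseline. She should then check that these alleles predict phenotypes across her isolates. How often suppressors explain such loci is unknown, so both tests belong in the layout.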